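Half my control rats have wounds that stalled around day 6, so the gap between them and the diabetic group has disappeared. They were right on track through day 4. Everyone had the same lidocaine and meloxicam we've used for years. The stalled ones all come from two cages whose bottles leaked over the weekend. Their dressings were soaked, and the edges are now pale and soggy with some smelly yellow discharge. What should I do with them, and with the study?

Have the vet see them today, because these wounds are macerated and very likely infected. Move the rats to dry cages with new bottles. Under anaesthesia with pain relief, remove the dressings, photograph, irrigate with warm sterile saline and swab for culture before any antibiotics. Let the vet decide on debridement and treatment, then use a nonadherent absorbent dressing, changed daily.

Check them twice daily, weigh daily and handle them last. The edges should firm up within a couple of days. Spreading redness, lethargy or weight loss needs urgent review against your humane endpoints. Inspect the diabetic rats too, since their bedding gets wet quickly.

The lost gap says nothing about diabetes. Keep the data through day 4, provided that preceded the leak. Exclude later data from every rat in both cages, however its wound looks, so that exclusion follows exposure rather than outcome. Report the incident, show the analysis with and without them, and leave their tissue out of your histology and molecular comparisons.

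Continue with the dry controls, but expect the later comparisons to be underpowered, especially if few cages remain. If you need replacements, run some diabetic rats alongside them and include batch in the analysis. Add weekend bottle and dressing checks for that run.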